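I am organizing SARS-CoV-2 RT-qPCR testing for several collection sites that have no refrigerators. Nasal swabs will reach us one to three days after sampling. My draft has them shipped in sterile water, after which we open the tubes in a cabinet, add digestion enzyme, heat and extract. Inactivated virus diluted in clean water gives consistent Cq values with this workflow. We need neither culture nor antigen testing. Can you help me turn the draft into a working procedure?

Your trial material contained no nasal fluid. Real swabs carry RNases, which would have up to three days to work before your enzyme reached them. You would also be uncapping infectious samples. Address both problems by having proteinase K in the tube before the swab enters. Although you might expect it to spoil, the dilute enzyme keeps well in plain water.

1. Dispense 980 µL of nuclease-free water and 20 µL of 20 mg/mL proteinase K per tube, giving 0.4 mg/mL. Leave out additives, and do not substitute Hanks-based medium. Use the batch within about two weeks.
2. Have collectors put swabs directly into the liquid, and process them within three days.
3. Heat the capped tubes for 30 minutes at 37°C and another 30 minutes at 75°C. Handle them as infectious until inactivation is validated with your tubes and heater.
4. Extract the RNA for best sensitivity. If you omit extraction, the liquid can make up about two-thirds of the reaction, but confirm that the protease is fully inactivated and expect signals two to three cycles later.

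The supporting evidence is thin, does not cover hot or longer journeys, and does not tell us how much sensitivity you gain over your draft. Make three checks before launch.

First, digest BSA for an hour with stored and fresh enzyme, and look for loss of the 66 kDa band on a gel. Include dilutions to expose partial weakening.

Next, spike intact virus at two levels, one near your detection limit, into fresh and aged tubes, with and without pooled nasal fluid. Hold them for zero, one and three days at your worst shipping temperature, then extract beside a reference in commercial RNA stabilizer. At ideal efficiency, fold loss is 2^ΔCq.

Finally, compare paired patient swabs against an established collection method before you report results.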